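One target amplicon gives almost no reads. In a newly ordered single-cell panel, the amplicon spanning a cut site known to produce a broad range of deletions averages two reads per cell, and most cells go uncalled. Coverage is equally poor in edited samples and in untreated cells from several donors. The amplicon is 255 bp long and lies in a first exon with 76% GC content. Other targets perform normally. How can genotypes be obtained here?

Your best route is a redesigned amplicon. At 76% GC, poor amplification is the likely cause, and failure in untreated cells from several donors argues against edits or donor variants.

1. Ask the vendor for two or three designs with primers in lower-GC flanks, shifting toward the intron if possible. Keep primers ideally at least 50 bp from the cut and beyond your common deletions. Even with intact primer sites, short amplicons can undercount deletions over roughly 40 bp, possibly through poor recovery of shortened products. As a provisional guide, leave at least 170 bp after subtracting common deletions, with reads still covering the cut.
2. Test these and the original pair on untreated DNA, using the platform's chemistry where possible. Rescue of the original by 1 M betaine or 3 to 5% DMSO supports GC as the cause. If it works unaided, ask about primer pooling errors or multiplex interactions.
3. Pilot the best design in the full panel, aiming for at least 10 reads per cell, with allele frequencies and indel lengths matching bulk from the same edited sample. Consult the vendor before using additives in droplets, as they can affect emulsions and other amplicons.

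Deeper sequencing is unlikely to be economical, and two reads cannot establish zygosity. For existing samples, bulk sequencing with a GC-tolerant polymerase will give allele frequencies. If redesign fails, use that PCR on sorted single cells or clones to obtain individual genotypes.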